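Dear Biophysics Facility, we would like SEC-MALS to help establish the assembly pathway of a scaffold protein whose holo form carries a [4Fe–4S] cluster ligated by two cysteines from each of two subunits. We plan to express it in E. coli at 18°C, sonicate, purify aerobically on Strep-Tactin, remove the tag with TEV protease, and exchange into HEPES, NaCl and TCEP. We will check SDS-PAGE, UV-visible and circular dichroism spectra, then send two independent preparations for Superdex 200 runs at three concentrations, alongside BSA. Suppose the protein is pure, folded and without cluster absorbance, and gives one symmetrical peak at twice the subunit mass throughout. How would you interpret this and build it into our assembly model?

The tempting model is that the apo protein dimerises first and then receives its cluster, so I need to ask what else could hold these subunits together. An elongated monomer would not fool MALS, which measures mass independently of elution position. The tag will have been removed, and surviving cluster should absorb around 400 nm if there were enough to bridge the whole population. Aerobic handling could create intersubunit disulfides, but fresh TCEP makes those unlikely at accessible cysteines.

What troubles me more is equating a colourless site with an empty one. Two cysteines from each subunit also make an excellent tetrahedral zinc site. If the cluster never loads, or decays in air, zinc from the cells or buffers could take its place and bridge the same interface. Zinc has no visible absorbance, adds too little mass for MALS to resolve, and would probably stay bound in HEPES and TCEP. Such a dimer would look pure, folded and stable at all three concentrations, and a second preparation would reproduce it.

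That matters for the pathway, because the truly empty protein might be a monomer that only dimerises when the cluster arrives. None of the planned measurements separates these possibilities.

I would report a stable dimer as purified, and keep a preformed apo dimer out of the model pending two checks. First, measure metals in the dimer peak by ICP-MS against matched buffer, where roughly one zinc per dimer would suggest bridging. Second, repeat SEC-MALS after EDTA treatment under reducing conditions, confirming that the metal has gone and the fold remains, with zinc added back to one portion. A persistent metal-free dimer would support dimerisation before loading, whereas folded monomers that reassociate with zinc would undermine it. I am confident the ambiguity is real, though unsure whether zinc will be present.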